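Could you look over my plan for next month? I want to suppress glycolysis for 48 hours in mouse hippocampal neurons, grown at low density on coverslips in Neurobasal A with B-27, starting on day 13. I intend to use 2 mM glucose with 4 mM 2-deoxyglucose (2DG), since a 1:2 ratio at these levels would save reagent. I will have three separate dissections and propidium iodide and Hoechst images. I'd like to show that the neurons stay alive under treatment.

Change to 10 mM glucose with 20 mM 2DG. In cultures like yours, that pair causes no detectable excess death for up to four days, whereas death at 48 hours climbs as you scale down through 5/10, 2/4 and 1/2 mM. The evidence is limited, so trust the direction without assuming a cut-off. Neurons show no clear extra death in 2 mM glucose alone, but that does not make 2/4 mM safe.

From each dissection, assign coverslips to the mixture, normal medium, and 10 mM glucose with 20 mM mannitol to match osmolarity. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei at 48 hours, and again on sister coverslips at 96 hours. At two hours, look for a lower NADH/NAD+ ratio in the mixture than in the mannitol control, an indirect sign of inhibition.

If the mannitol control shows excess death, correct the medium first. If only the mixture does, compare several 1:2 pairs, each with its own control, without assuming that weaker is safer. Adopt 10/20 mM once both the survival and inhibition checks pass.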